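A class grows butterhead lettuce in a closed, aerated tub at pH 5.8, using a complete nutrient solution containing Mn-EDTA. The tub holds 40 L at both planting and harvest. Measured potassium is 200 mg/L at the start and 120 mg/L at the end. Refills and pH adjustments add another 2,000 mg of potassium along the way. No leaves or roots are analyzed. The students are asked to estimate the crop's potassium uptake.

Most nutrients leaving a closed solution end up in the plants, with budgets closing within about 10%.

1. When does depletion mislead? It can overstate manganese uptake, because none to over half of the depleted manganese may be missing from the crop.

2. Does that affect this assignment? It does not, because the students are estimating potassium, so ordinary subtraction is suitable.

3. What is the estimate? The tub received 40 × 200 + 2,000 = 10,000 mg and retained 40 × 120 = 4,800 mg. The lettuce took up about 5,200 mg.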